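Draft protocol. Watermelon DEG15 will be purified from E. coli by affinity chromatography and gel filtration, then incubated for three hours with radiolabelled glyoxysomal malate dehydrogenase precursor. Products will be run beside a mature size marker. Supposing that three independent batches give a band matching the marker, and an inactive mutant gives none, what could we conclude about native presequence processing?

Comments. Every replicate sets the same challenge. If a nonspecific activity can meet it, repetition merely reproduces the ambiguity. This precursor's junction is so susceptible that an unrelated protease, or DEG15 acting nonspecifically, also gives the matching band. You might approve three batches with no specific activity.

You could conclude that DEG15 is proteolytically active, but not that it processes natively. Amend as follows.

1. Add thiolase and glyoxysomal citrate synthase precursors.
2. Incubate with fresh enzyme at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA.
3. Validate these conditions with plant-derived dimer if available.
4. Require mature products from both added precursors, absent from mutant and buffer controls. Keep this requirement although every bacterial batch may fail, even with cofactors.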